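When cultured rat abdominal fat ignores the hormone angiotensin II, it is easy to call the hormone inactive. However, fat from fed rats collected in the middle of the light period responds, while fat taken after fasting does not, probably because a signalling protein is then scarce.

Equal doses can also mislead in yeast. The metabolic inhibitor azide slows particles inside cells much more when added directly than after a sugar-free wash, probably through stronger acidification. Why washing protects is unknown. Both assays report on what preceded them.

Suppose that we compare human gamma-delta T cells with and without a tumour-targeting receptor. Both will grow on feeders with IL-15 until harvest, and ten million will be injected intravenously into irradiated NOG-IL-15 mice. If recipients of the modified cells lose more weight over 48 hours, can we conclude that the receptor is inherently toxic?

Here too, cells enter a test directly from conditions that shape their behaviour. Cytokine feeding corresponds to the rat's meals or the yeast's wash, and weight is the readout. A receptor that causes trouble only in freshly stimulated cells could be abandoned unnecessarily.

For gamma-delta cells this is only a suspicion. It comes from human NK cells, which can cause acute, donor-dependent weight loss when transferred straight from expansion. Withholding cytokines for two to four days can prevent that without reducing engraftment, though findings vary between laboratories. Check before judging the receptor.

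1. Split each culture, keeping half in IL-15.
2. Wash the remainder two days before transfer and reseed without any cytokines.
3. Give mice 0.9 Gy four days before transfer, including irradiation-only controls.
4. Recount viable cells, since this cell type may tolerate withdrawal differently, and inject equal numbers.
5. Weigh daily and measure engraftment. If carried-over activation is responsible, rested cells should engraft with less weight loss.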